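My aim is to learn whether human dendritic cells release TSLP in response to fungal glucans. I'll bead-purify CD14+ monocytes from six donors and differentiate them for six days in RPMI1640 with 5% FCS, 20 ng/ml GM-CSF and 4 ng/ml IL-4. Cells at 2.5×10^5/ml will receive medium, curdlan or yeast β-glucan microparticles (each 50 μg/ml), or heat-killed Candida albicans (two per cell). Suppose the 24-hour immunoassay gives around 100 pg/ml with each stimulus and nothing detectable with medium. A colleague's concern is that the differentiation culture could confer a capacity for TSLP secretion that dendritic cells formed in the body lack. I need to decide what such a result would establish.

Six days in GM-CSF, IL-4 and calf serum does shape what these cells can do. Both cytokines support dectin-1 expression, and GM-CSF primes inflammatory responses, so the culture could well increase TSLP output. The resulting cells also resemble inflammatory monocyte-derived cells more than conventional blood dendritic cells. However, your medium control has had the same beads, serum, cytokines and plastic, and releases nothing detectable. Culture may set the capacity, but the stimulus triggers secretion. Your colleague's point limits how far you can generalise, without undermining that comparison.

The particles could also bring something besides glucan. Curdlan can carry bacterial contaminants, yeast particles can retain mannoproteins, and Candida presents several ligands. For contamination to explain everything, though, three differently sourced preparations would each need enough to give a similar response. Their shared β-1,3-glucan is the simpler explanation, especially as heat killing exposes it on Candida. That exposure also means live yeast might stimulate differently.

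Finally, particles could adsorb TSLP or disturb the immunoassay. Adsorption would lower the reading, and spinning the supernatants removes most particulate material. A false signal of 100 pg/ml from all three is unlikely, since that is comfortably above typical detection limits.

The result would establish that human monocyte-derived dendritic cells release TSLP in response to particulate β-glucans and heat-killed Candida, at about 0.4 ng per million cells over 24 hours. I would run it as planned and name the cell type in your conclusion. Freshly isolated blood or tissue dendritic cells become necessary only if you want to extend the claim to cells formed in the body.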